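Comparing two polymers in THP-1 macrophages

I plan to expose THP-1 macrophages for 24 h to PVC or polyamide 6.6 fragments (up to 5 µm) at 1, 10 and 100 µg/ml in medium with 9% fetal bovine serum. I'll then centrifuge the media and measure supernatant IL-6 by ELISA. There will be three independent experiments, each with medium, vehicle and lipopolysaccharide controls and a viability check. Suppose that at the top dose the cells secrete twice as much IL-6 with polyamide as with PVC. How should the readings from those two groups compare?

Let's follow the IL-6 from cell to plate. The ELISA sees only what stays dissolved after centrifugation, so anything stuck to the particles leaves with the pellet. Polyamide binds proteins well, and if it removed more IL-6 than PVC did, we would underestimate the difference. To erase a twofold difference, it would have to take out about half the IL-6 while PVC took none.

How much surface do we have? Treating the fragments as roughly 1 µm spheres, 100 µg gives about 5 cm². At a few tenths of a microgram per square centimetre, that holds roughly 1 to 2 µg of protein. The same millilitre of medium contains about 3 mg of serum protein, at least a thousandfold excess, which coats the particles within minutes, well before IL-6 accumulates. Even with ten times the area from rough or finer fragments, IL-6 would need a strong, selective affinity to compete, and we have no particular reason to expect one.

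Could leftover fines disturb the optical reading? Centrifugation removes most of the particle mass, and the ELISA washes remove nearly all the rest before colour develops, so we can set that aside too.

We should therefore expect the polyamide group to read about twice the IL-6 concentration of the PVC group at 100 µg/ml. That ratio applies to concentrations interpolated within the standard curve's working range, since raw absorbance need not double.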